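Dear colleague,

Can an additive be trusted because it was harmless last time? The enzyme RNase P cuts a simplified RNA in salty buffer despite abundant DMSO. With a more natural RNA and less salt, modest amounts of that solvent inhibit it, possibly by weakening folding or binding. Tolerance of a bulk ingredient belongs to the whole system, which brings me to your plan.

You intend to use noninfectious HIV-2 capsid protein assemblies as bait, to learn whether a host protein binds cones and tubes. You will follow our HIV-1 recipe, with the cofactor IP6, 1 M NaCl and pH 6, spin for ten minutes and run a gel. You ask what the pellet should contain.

You too are carrying a concentrated ingredient into a new system, where its minor effects may become decisive. Salt is your DMSO, in pattern if not mechanism. The pellet may hold almost nothing, and missing bait could pass for failed binding.

HIV-2 capsid protein can remain soluble even in 3 M NaCl with IP6, whereas glutamate assembles it within minutes. The cause is unknown and the literature is divided, so compare both salts first. Try 200 µM protein, 1 M potassium glutamate and 1 mM IP6 for an hour at 37 °C. Use pH 7.0, or your bait may be mostly spheres, and inspect it by microscopy before adding the host protein.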